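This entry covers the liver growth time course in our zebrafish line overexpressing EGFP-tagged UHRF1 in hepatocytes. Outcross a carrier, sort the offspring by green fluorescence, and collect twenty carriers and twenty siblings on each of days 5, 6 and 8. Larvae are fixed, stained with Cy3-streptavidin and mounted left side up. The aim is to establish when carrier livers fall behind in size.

1. Outline carriers by EGFP and siblings by Cy3, subject to step 2. Carrier livers lose their biotin-dependent staining by about day 7, so Cy3 alone exaggerates shrinkage.
2. Trace day 5 carriers independently in both channels, while both still work. Proceed if exp(mean ln(EGFP area / Cy3 area)) has confidence limits near one. Otherwise use sections, because label differences would resemble genotype differences.
3. Keep unstained carriers and log their staining separately, since exclusion could eliminate the group.
4. Inspect some day 8 livers anatomically, because early agreement cannot guarantee later accuracy.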